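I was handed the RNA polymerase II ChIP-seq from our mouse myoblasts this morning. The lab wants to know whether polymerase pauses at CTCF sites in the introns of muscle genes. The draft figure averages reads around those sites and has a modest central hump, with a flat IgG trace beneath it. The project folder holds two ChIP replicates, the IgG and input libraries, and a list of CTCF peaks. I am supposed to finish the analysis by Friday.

My first job is to plot the input. Accessible chromatin probably shears and is recovered more readily, and input alone can rise two- to threefold at such sites. The IgG may be too sparse to show this, and mappability correction won't remove it.

I'll check that the input matches in cells, protocol and depth, deduplicate each replicate, and count read midpoints. Each CTCF site gets an unbound partner in the same transcript, equally far from the corresponding splice site. Those partners may lack the bias, so I need four profiles: ChIP and input at test sites (Ct, It) and controls (Cc, Ic).

Per bin, I'll calculate R = (Ct/It)/(Cc/Ic) and run Fisher's exact test on the four counts, calibrating the threshold by shuffling site labels. Transcription start sites should stay enriched after division.

If R is near one, I'll report no detectable enrichment beyond input. If it is higher, I'll rule out an input dip and seek independent evidence of occupancy. The word "pausing" must wait for a coincident sense-strand GRO-seq peak.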